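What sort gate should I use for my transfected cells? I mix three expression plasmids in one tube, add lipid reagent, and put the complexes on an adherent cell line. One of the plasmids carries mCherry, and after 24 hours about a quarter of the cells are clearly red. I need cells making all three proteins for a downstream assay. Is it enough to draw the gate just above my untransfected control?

**Best answer:** That gate will also collect cells missing one or both of your other proteins. Even with thousands of copies delivered per cell, only about half of expressing cells may detectably express all three plasmids. Red cells are somewhat enriched, but a fifth to a third could still be incomplete. More DNA is unlikely to help and can be toxic.

The main fix is to put a different reporter on each plasmid and sort on all three.

1. Run single-plasmid transfections for compensation.
2. Place each threshold using cells transfected with only the other two plasmids.
3. Collect live singlets above all three thresholds, recording any-positive and triple-positive fractions separately.
4. Rerun some sorted cells to check purity.

Try both fixed total DNA and a full dose of each plasmid first, comparing triple-positive yield, brightness and toxicity. Scale up from that yield.

My proportions come from narrow evidence, so trust your pilot over them. Use bright reporters, since dim ones make complete cells look partial.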